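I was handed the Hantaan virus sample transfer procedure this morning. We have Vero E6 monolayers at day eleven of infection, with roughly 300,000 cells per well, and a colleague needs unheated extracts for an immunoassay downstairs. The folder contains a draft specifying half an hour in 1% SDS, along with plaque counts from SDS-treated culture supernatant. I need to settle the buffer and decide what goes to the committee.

The usual choice is the harshest detergent, backed by free-virus data, but hantavirus-infected cells can stay infectious in unheated 1% SDS. Those supernatant counts therefore cannot clear our extracts.

I will try the milder 0.5% NP-40 for 30 minutes instead. Its record is thin, so I need to challenge it with our densest infected wells. After removing detergent, I will allow at least 7–9 days of outgrowth on fresh cells and run immunostained plaque assays. I will request release approval only if every treated replicate is negative while saline-treated and virus-spiked controls grow.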